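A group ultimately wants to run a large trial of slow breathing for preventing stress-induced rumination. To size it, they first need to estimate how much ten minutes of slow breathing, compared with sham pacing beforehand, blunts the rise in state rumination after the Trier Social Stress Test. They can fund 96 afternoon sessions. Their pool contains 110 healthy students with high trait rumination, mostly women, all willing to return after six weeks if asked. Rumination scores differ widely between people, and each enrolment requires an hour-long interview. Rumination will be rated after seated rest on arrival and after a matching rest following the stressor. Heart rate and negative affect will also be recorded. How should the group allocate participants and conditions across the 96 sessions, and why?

With 96 sessions, widely differing scores and an hour spent on each enrolment, a crossover looks attractive. Forty-eight students would each attend twice, six weeks apart, in counterbalanced order. That halves the interviews and lets everyone serve as their own control.

Consider, though, how a well-run crossover could hand the large trial the wrong number. Ten minutes of breathing is unlikely to act six weeks later. Dropout should be modest among willing volunteers, and afternoon testing limits daily variation. Menstrual phase may add noise, but should not favour either condition after randomization.

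The harder problem is the stressor. The Trier test depends on novelty and on believing that an unresponsive panel is judging you. Returning students know the script, and six weeks will not erase it. They may have less to brood over afterwards, while habitual ruminators may also arrive already replaying their first performance. Either change would shrink the very rise that breathing is supposed to blunt.

Counterbalancing removes a general shift between visits, but it cannot repair a treatment effect that shrinks because there is less to prevent. If the benefit halved at the second visit, the pooled estimate would be three quarters of the first-exposure effect, and the trial would come out nearly 80% larger than necessary. Forty-eight people could not reliably reveal that interaction, and falling back on first visits would leave only 24 per arm.

What would giving up the pairing cost? Some precision is lost, although the arrival rating already captures much of the stable difference between people. With 48 per arm, the 95% interval would extend about 0.4 residual standard deviations each way. That is wide, but it is uncertainty they can quantify. The pool is large enough, and the practical price is 48 extra interviews.

I would enrol 96 students for one session each, randomizing 48 to slow breathing and 48 to sham, stratified by sex and trait rumination. Compare post-stressor rumination adjusted for the arrival rating, keeping heart rate and affect secondary. As a precaution, size the trial on a conservative effect within the interval. I am fairly confident in this choice, though the degree of habituation remains an expectation.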